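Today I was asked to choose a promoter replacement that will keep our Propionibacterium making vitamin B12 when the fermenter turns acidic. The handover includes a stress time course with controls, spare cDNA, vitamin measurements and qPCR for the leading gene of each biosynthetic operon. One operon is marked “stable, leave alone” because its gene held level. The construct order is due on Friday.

Each qPCR value arises from one short stretch of RNA, whose abundance reflects local transcription and decay. Farther along that “stable” operon, genes could be dropping or rising, so I might order a fix for the wrong place. A stronger front promoter might also leave a downstream loss unresolved.

I'll first assay every gene across the stored time course and lay each acid-to-control ratio, with its interval, against B12 per cell. Genes that decline before or with the vitamin become candidates to test. Meanwhile, “stable” applies to one gene, and the order waits.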